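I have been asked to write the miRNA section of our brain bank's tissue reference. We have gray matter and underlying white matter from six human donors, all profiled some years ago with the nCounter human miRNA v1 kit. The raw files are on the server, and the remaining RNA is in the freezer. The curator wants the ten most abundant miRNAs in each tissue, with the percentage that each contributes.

Most people would divide each count by its column total, sort, and confirm the leaders by qPCR. But that only tests miRNAs the panel has already seen. The v1 kit can miss miR-124 even in induced neurons where qPCR indicates that it dominates, and my gray matter is full of neurons. If a missing species holds a share f, all other shares are inflated by 1/(1 − f). Missing half the pool would double every percentage I publish.

So I need to work in this order.

1. I will list what each tissue should contain, starting with miR-124, and set aside RNA from every specimen.
2. I will look up those miRNAs in the probe list and unfiltered counts. Any that are absent or near background go first on the qPCR plate.
3. I will add at least two anchors, miRNAs well above background on both platforms wherever I use them, and a few other detected miRNAs for comparison.
4. I will normalize counts to the positive controls and run qPCR on the same RNA. Gray-to-white fold changes of detected miRNAs, calculated by ΔΔCq against 5S rRNA, should match the panel's.
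5. For every specimen and anchor, I will calculate target counts = anchor counts × 2^(anchor Cq − target Cq), then average across anchors.
6. I will replace each failed reading with that average, mark it as qPCR-derived, and rebuild all totals, percentages and ranks.

The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes. I should report the spread between anchors and see whether the top ten holds with each alone. Exact reference percentages would need synthetic standards for target and anchors.

Evidence for this gap is thin and comes from cultured cells, so I can't presume it in tissue. Running synthetic miR-124 on the panel would test the probe. If the panel tracks it properly, or qPCR finds little, the original counts stay.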